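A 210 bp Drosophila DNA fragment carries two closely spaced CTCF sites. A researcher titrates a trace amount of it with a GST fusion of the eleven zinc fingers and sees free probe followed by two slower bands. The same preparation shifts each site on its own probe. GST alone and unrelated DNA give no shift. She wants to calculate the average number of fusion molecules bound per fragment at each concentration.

The natural first move is to measure the three bands and take a weighted average, and here that is right. Isolated fingers mislead when untested sites are rejected for failing to shift, because full-length CTCF may still bind them. This preparation already binds both sites, so she can continue with it.

Each DNA molecule has zero, one or two sites filled, and each addition slows it further. Its label is unchanged by binding, so band intensity is proportional to the number of molecules in that state.

Call the background-subtracted, unsaturated intensities I0, I1 and I2, from fastest to slowest, and let T be their sum. The fractions in the three states are then I0/T, I1/T and I2/T. Counting one fusion molecule per filled site gives:

Mean number bound = (I1 + 2 × I2)/T.

She calculates this for every lane and plots it against protein concentration. Provided the complexes survive the run, the curve describes how the fusion fills this fragment in vitro, approaching two at saturation.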